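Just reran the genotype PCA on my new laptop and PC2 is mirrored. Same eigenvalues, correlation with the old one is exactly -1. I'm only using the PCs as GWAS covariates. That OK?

Yes, that's fine. The sign of a principal component is arbitrary, and a different machine or linear algebra library can return either orientation. Identical eigenvalues and a correlation of exactly -1 mean you have the same component.

In the GWAS, only the coefficient for PC2 changes sign. The SNP effects, standard errors and p-values stay the same, so there is nothing to rerun. If you want new plots to match the old ones, multiply PC2 by -1.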